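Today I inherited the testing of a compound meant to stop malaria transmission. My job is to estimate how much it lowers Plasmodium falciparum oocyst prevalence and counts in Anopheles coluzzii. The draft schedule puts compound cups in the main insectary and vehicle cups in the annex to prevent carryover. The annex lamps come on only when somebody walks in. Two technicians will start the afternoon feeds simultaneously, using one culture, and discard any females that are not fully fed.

The annex will be dark most of the time, and I should expect more infection there. Darkness from a few hours before a meal until the next morning raises prevalence and intensity without any evident change in meal size. Synchronised technicians and fully fed females therefore cannot make these groups comparable. With every vehicle cup in the annex, no model could separate compound from room.

My main change is to give all cups identical lighting. They will get three hours of darkness before feeding, foil during feeding, and about 18 hours in opaque containers, followed by the usual 12:12 cycle on a shared rack. Both rooms will host both groups, in separate matching boxes to limit carryover. I will check temperature and humidity inside them.

I will calculate efficacy as 100 × (1 − treated/control) for prevalence and intensity, looking for controls with at least 50% prevalence and five oocysts per midgut. The lighting evidence comes from one colony and parasite strain, so to learn its size here I would split a cohort between dark and lit cups in one incubator over several feeds.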